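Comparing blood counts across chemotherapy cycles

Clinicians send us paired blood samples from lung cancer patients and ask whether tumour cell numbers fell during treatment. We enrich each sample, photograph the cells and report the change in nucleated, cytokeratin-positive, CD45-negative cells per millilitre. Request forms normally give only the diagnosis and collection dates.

1. Incubate fixed, permeabilised, Fc-blocked cells with unlabelled mouse IgG1 pan-cytokeratin primaries (start at 5 µg/mL, 30 minutes). Direct conjugates, even pooled, can miss nine in ten weakly expressing cells, so dimness can mimic response.
2. Wash three times, then add Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL, 20 minutes). Multiple secondaries per primary supply the brightness.
3. Include DAPI and IgG2a CD45-PE (5B1), which this secondary ignores, then wash three times again.
4. Verify recovery with your dimmest line before reporting changes, because bright lines conceal undercounting.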